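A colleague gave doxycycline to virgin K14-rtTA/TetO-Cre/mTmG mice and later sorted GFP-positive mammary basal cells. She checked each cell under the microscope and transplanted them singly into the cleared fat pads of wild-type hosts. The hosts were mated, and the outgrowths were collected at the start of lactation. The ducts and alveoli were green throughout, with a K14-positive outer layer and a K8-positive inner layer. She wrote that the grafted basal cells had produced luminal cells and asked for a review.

Her conclusion holds. Green luminal cells at lactation deserve suspicion when this driver is used in an intact gland, because it can apparently switch on Cre in luminal cells during pregnancy without doxycycline. Resident luminal cells then acquire a label they never inherited, and only an excess over never-induced mice at the same stage can suggest basal ancestry.

That problem requires luminal cells that carry the transgenes and an unrecombined reporter. Here, each graft began as one cell that was already green, and the hosts carry neither Cre nor the reporter. Further Cre expression during pregnancy could not change any cell's color. Every green luminal cell must descend from the transplanted cell, so a never-induced pregnancy cohort would add nothing to this claim.

She should proceed with the usual scoring, confirming both lineage markers in each outgrowth and reporting the sorting gates, sort purity and proportion of grafts that grew. The wording should specify that basal cells generated luminal cells after transplantation, since grafting reveals a capacity they may not use in an undisturbed gland.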